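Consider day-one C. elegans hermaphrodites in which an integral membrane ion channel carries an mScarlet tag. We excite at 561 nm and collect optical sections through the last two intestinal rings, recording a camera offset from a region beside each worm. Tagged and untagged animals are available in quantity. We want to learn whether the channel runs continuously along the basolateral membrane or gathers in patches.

Each pixel records I = R + A + B: reporter, gut autofluorescence and background. Subtracting B leaves granules masquerading as patches, and longer exposures multiply R and A equally. We must shrink A itself. Immersion in 95°C water for seconds to a minute, followed by cooling, nearly eliminates A and generally preserves membrane-anchored R. This rests on limited observation, so test it. In untagged worms R = 0, so (fixed − B)/(live − B) should approach zero. Check R against live siblings between granules. Heat alters lumen shape and disrupts soluble, peripheral membrane, nuclear interior and mitochondrial reporters.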